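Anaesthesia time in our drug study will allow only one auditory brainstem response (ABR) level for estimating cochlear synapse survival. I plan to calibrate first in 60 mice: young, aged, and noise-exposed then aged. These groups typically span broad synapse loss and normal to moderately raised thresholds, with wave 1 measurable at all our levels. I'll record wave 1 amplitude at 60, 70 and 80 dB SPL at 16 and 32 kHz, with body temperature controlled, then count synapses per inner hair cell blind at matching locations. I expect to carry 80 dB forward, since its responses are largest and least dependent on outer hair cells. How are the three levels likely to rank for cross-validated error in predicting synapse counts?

The case for 80 dB comes from ears with synapse loss but intact outer hair cells, where a large response mostly reflects surviving fibres. My mice differ. Age and noise damage both structures, so across these groups I expect raised thresholds to accompany low synapse counts.

That changes what outer hair cell dependence costs me. Cross-validation rewards anything that tracks the count, whatever its cause. At 60 dB, a damaged ear loses amplitude both because it has fewer synapses and because the tone is closer to threshold. These effects point the same way and separate healthy from damaged ears. At 80 dB, responses partly catch up, removing some of that information. Excitation also spreads further from the place where I count.

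Could noise cancel the advantage? Responses at 60 dB are smaller, but wave 1 is measurable throughout, so I shouldn't hit a floor. Temperature is controlled, and head size and electrode position scale amplitude roughly proportionally at every level. Still, 80 dB could win if recording noise dominates or many ears have threshold shifts unrelated to their synapse loss.

So I tentatively expect the lowest error at 60 dB, then 70, then 80, with gaps that 60 mice may not clearly resolve.

Would that ranking transfer to the drug study? Only if synapses and thresholds stay linked. If the drug preserves synapses alone, a 60 dB calibration could understate the benefit, and if it protects only outer hair cells, it could suggest a rescue that never happened. The pooled winner therefore needn't be the best endpoint.

I'll run the calibration without committing to 80 dB, holding out whole mice and recording thresholds at both frequencies. Although I expect 60 dB to lead overall, I'll carry forward the level that best predicts synapse differences among ears with similar thresholds.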